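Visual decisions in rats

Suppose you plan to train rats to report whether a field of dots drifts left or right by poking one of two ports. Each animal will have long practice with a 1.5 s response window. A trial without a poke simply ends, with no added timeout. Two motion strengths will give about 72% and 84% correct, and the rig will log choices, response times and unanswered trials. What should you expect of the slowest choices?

It is tempting to expect that the window merely removes slow responses, leaving late accuracy above chance. In adult humans with similar practised deadlines, however, estimated accuracy can reach roughly 50% at the deadline on easier and harder trials alike, while misses stay rare even without a penalty. They may accept less evidence as time passes, or guess at the last moment. Results differ between labs, and for rats this is only a risk to check.

Count each animal's omissions, and plot accuracy against response time for each motion strength, with confidence intervals. Few omissions alone do not show that the window left behaviour unchanged. Look for the curves falling and converging, remembering that their endpoints are partly extrapolated.

Next, fit a model with a fixed evidence threshold and one with a rising urgency signal, allowing drift variability in both. Keep the fixed threshold if it predicts omissions and late accuracy and has a comparable Bayesian information criterion (BIC). If the rats miss less or decline more steeply than it predicts, compare urgency with timed guessing and add blocks without a deadline.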